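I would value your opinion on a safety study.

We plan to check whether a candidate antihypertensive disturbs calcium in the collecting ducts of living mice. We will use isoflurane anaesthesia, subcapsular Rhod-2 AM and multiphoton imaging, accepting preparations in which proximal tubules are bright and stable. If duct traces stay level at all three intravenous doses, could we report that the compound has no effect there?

Reply:

Your quality check examines one compartment while your claim concerns another. Such checks pass easily when a reagent reaches only the accessible material. In proteomics, overnight digestion of protein aggregated on beads gives neatly cleaved peptides yet misses many proteins, possibly because the enzyme cannot enter the aggregates.

Your proximal tubules would offer that kind of false comfort, and you might clear an active compound. Dye placed under the capsule barely labels collecting ducts, even with anion transport inhibited, probably for lack of access.

So you could conclude nothing. Use tubular or interstitial micropuncture, with about 10 µM as a starting point. Require labelled duct cytoplasm and a closing response to local ATP before accepting a negative. Avoid a false alarm too, since loaded cells in free-flowing ducts can flash to about three times baseline untreated. Record equal periods before and after dosing, and compare with vehicle.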